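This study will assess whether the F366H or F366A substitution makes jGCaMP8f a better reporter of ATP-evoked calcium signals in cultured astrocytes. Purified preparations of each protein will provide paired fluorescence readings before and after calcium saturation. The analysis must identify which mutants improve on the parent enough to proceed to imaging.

Conventional screening omits magnesium, a normal cytosolic ion, and can make useful mutants appear marginal. At 2 mM, magnesium increases jGCaMP8f's calcium-free fluorescence and reduces its range by approximately three quarters, with much smaller losses for both mutants. Our shortlisting measure will therefore be the saturated-to-calcium-free fluorescence ratio in 2 mM MgCl₂, at matched protein concentration and constant pH. Because purified ranges do not predict responses in every cell type, finalists will be imaged beside jGCaMP8f and GCaMP6f. We will adopt the sensor that best reports ATP responses in astrocytes.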